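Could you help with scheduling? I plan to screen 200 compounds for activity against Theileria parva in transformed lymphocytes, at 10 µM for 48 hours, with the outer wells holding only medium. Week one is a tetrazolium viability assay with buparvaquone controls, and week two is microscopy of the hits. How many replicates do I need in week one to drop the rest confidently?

Edge evaporation is what most people would ask about, but you have kept your cells out of the outer wells.

My concern is that admission to week two depends on a knock-on effect of the activity you want. Such a gate shuts out real positives that lack the knock-on effect, and does so in every replicate. Immunologists meet this when they select T cell receptors by cell division: some cells kill tumours without measurably dividing, possibly because division needs extra stimulation.

Your gate requires the lymphocyte to falter when its parasite declines, so you risk discarding active compounds that are gentle on the host. A compound can reduce Theileria about as much as buparvaquone while host growth continues unchanged for days, perhaps supported by the parasites left over.

No number of viability replicates justifies calling those compounds inactive. Book three imaging experiments covering all 200 instead, with vehicle and 50 ng/mL buparvaquone. Stain with DAPI and for H3K18me1, and count parasite nuclei in at least 50 cells per condition. Advance compounds that put nuclei per cell three standard deviations below vehicle, and reserve time to test those that also deplete host cells on uninfected lymphocytes.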